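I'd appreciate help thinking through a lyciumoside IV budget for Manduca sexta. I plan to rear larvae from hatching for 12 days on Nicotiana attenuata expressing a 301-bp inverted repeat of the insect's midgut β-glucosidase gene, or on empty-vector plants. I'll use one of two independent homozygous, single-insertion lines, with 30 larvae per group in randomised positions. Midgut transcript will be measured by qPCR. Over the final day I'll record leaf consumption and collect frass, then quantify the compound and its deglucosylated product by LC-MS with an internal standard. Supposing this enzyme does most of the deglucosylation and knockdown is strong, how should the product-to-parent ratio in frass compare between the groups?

Your groups eat different plant lines, so I'd first consider whether the insertion changes the diet. A modest difference in lyciumoside IV content or consumption largely divides out of a product-to-parent ratio. To mimic or mask strong knockdown, the plant would need a large change, such as enough extra substrate to saturate the enzyme or substantial ready-made product. That is unlikely from a single insertion targeting an insect gene. Running leaf extracts alongside the frass would check it, and your second line is available if they differ.

The other question is what cancels in the measurement. Parent and product ionise differently, but that factor is shared between groups fed such similar leaves. Malonylated forms in the leaf can also release lyciumoside IV in the alkaline gut, but this should happen similarly in both groups. Count those forms as intake for your absolute budget, or recovery could appear too high.

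You should see a clearly lower product-to-parent ratio in frass from the silenced larvae, with more intact lyciumoside IV and less product per amount eaten. It won't reach zero, because residual enzyme and other glucosidases remain, and its fall needn't match the transcript's fold change.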